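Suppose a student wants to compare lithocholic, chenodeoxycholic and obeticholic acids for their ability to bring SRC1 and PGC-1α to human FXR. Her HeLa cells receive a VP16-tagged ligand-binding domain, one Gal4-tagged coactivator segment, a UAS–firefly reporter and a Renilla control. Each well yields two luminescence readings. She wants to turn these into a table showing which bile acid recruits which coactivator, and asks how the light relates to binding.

Gal4 holds the coactivator at the promoter, and firefly output rises when FXR brings VP16 there. Dividing by Renilla corrects for transfection. As a simple model, write this ratio as R = B + kC, where B is background, C is the amount of assembled complex and k is a scale factor. It follows that:

Fold change = (B + kC with ligand) / (B + kC with vehicle).

A value near 1 thus has two meanings. Either the ligand does not promote binding, or kC remains far below B in both conditions.

What could keep C small? Ligand binding, coactivator binding and dimerization with RXR are coupled, and Gal4 substitutes for none of them. Overexpressed FXR may outnumber the cell's RXR. This mechanism is unproven, but it fits the practical problem: without added RXR, weaker bile acids can seem not to recruit SRC1, and even obeticholic acid can seem not to recruit PGC-1α. Greater potency cannot be trusted to compensate, so the design must supply the partner.

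1. To raise C, add roughly 5 ng RXRα plasmid to 50 ng reporter, 5 ng of each fusion and 1 ng Renilla (if not already encoded) per well of a 96-well plate. RXR must lack Gal4 and VP16, or the light could report other interactions.
2. Because the need may differ among cells and constructs, titrate RXR from zero for each coactivator, balancing with empty vector. Apply vehicle, a weak agonist and a strong agonist at 24 hours, and read at 48.
3. Because RXR may alter the denominator, inspect vehicle ratios and calculate fold change within each mix.
4. Because C can vary with RXR, fix the lowest reliably effective dose for all ligands.
5. To attribute the signal to FXR, swap in empty VP16 while retaining RXR.

The finished table describes recruitment with RXR present, since RXR may touch the coactivator too.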